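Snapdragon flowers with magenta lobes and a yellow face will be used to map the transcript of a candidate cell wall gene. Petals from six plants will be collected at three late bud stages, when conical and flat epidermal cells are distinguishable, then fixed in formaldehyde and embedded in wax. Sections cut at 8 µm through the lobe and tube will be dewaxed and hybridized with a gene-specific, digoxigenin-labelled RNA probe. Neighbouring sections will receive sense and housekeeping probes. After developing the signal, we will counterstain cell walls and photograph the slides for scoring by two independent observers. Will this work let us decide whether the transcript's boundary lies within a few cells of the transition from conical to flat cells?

The comparison needs two boundaries to be visible in the same section, one in the hybridization signal and one in cell shape. Dehydration, wax embedding and dewaxing will extract much of the magenta and yellow pigment, but the landmark here is the conical outline, which is built into the cell wall. That survives fixation and will be counterstained. Losing the pigment actually makes the signal easier to see.

Section thickness could blur the landmark if it exceeded the cell size. Petal epidermal cells at these stages are roughly 15 to 30 µm wide, so an 8 µm section contains less than one cell's depth, and each cell appears in two to four sections. A cut grazing the edge of a cone might make it look flat, but is unlikely to do so for a whole run of cells. I would expect an uncertainty of one or two cells in placing the transition.

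Signal spread is smaller still. With ordinary digoxigenin detection, the coloured precipitate stays within several micrometres of where it forms, whereas a few cells span about 50 to 100 µm. Shape and signal are read on the same slide, so there is no added error from aligning neighbouring sections.

Older petal cells have large vacuoles and thin cytoplasm, which makes me wonder whether flat cells could look negative merely because they contain less stainable material. That would affect the housekeeping probe too, and those neighbouring sections sample nearly the same cells. The sense probe likewise reveals nonspecific staining of walls or cuticle. Six plants, three stages and two independent observers should separate a reproducible offset from an awkward cut or a subjective call.

Yes, this work should show whether the transcript boundary lies within a few cells of the change from conical to flat cells. I am reasonably sure the resolution is sufficient, and I would proceed as described.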